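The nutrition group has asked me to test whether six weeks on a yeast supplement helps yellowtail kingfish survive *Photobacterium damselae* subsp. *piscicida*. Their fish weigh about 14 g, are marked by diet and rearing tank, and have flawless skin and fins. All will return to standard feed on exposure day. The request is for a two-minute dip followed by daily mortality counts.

Flawless skin with only two minutes of contact is what catches my attention. This organism seems barely able to cross that barrier. I would expect a few scattered deaths on either diet, even at 10⁷ CFU/mL, so adjusting the dose is unlikely to help.

I'll request approval for one 1–2 mm scalpel cut on each tail, made under anesthesia right before dipping, with diets concealed from me. That should give mortality that increases with concentration.

There isn't much evidence behind this, so I want my own check three weeks early. I'll run cut, standard-diet fish at four tenfold doses starting from 10⁴ CFU/mL, about 20 per dose in two tanks, with uncut fish alongside. I'm looking for 60–80% mortality, counting moribund fish that I euthanize.

Since they will all eat the same feed and uninjured fish rarely pick up this infection from companions, I can mix the groups evenly in each tank. I'll keep cut, sterile-dipped fish there and on independent water to tell spread from handling damage. I must also warn the nutritionists that we could miss any benefit acting through skin mucus.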